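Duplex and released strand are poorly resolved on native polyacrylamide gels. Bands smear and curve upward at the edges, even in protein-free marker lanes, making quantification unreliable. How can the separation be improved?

Overheating is the likeliest cause, since smiling in protein-free lanes points to the gel running hotter in the centre. Heat can also melt short duplexes and smear them. Run at about 5 to 8 V/cm in a cold room or cooled tank, using chilled buffer and a 20 to 30 minute pre-run. Make the gel and running buffer from the same fresh TBE stock at the same strength. Unusually high current suggests that the buffer is too concentrated.

If the bands straighten but remain smeared, check sample salt and loading by running the marker in both reaction buffer and low-salt buffer. Flush the wells, load only 5 to 10 µL, and use Ficoll instead of glycerol, which interacts with borate. If both lanes smear, recast with fresh ammonium persulfate and allow an hour for polymerisation.

Once the bands are sharp, adjust their spacing. A 12% gel at 19:1 acrylamide to bis is a good start for typical oligonucleotide substrates, with 15% for very short ones and 8% for larger structures. Run duplex and heat-denatured standards side by side to choose the run time. If they still overlap, use a longer gel or label the shorter strand to increase the size difference between substrate and product.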